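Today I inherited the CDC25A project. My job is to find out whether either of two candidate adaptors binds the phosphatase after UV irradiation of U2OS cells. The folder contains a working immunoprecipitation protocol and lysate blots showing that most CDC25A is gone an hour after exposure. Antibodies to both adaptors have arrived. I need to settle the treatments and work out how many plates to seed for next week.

I'm tempted to save the bait with MG-132 throughout, but that could give me beautiful controls while weakening an adaptor's binding. The evidence comes from another protein and is slight, so I'll check here.

First I'll precipitate at 0, 10, 20 and 40 minutes without inhibitor and probe for all three proteins. Then I'll compare mock and UV at the best early time, seeding extra plates to offset losses. I'll score background-corrected adaptor over precipitated CDC25A. MG-132 gets an additional matched pair if plates allow, and its negatives alone won't eliminate anything.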